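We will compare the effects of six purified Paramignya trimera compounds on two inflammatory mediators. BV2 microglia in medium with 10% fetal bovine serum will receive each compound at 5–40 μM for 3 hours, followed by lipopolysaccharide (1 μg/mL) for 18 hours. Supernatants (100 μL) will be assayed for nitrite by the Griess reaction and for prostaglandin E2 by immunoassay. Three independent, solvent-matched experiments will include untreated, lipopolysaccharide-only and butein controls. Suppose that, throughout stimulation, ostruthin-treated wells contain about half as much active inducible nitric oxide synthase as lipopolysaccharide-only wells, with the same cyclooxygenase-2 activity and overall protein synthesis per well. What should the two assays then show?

The two assays report the accumulated products of different enzymes. Griess reagent detects nitrite formed from nitric oxide, which in stimulated BV2 cells comes mainly from inducible nitric oxide synthase. With adequate arginine and cofactors, half as much active enzyme throughout the 18 hours should yield about half as much induced nitrite. Prostaglandin E2 depends on flux through cyclooxygenase-2, which is stated to be unchanged.

Toxicity deserves consideration, because a lipophilic coumarin at up to 40 μM could lower mediator output by damaging cells. To account for a halving of nitrite, however, it would have to remove roughly half of the functioning cell mass. That is incompatible with unchanged protein synthesis and cyclooxygenase-2 activity per well, so it does not explain the ostruthin result under these conditions, although that assurance does not extend to the other five compounds.

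Prostaglandin E2 could also shift independently of cyclooxygenase-2 if arachidonate supply or the terminal synthase changed. This would require a substantial additional action of ostruthin, for which nothing here gives evidence. Nitric oxide can modulate cyclooxygenase itself, but any such effect is already covered by the condition that its activity stays the same.

Ostruthin-treated wells should therefore show about half the lipopolysaccharide-induced nitrite, with prostaglandin E2 remaining about as high as in lipopolysaccharide-only wells. The raw nitrite concentration should lie roughly midway between the untreated and lipopolysaccharide-only values, slightly above half of the latter because the medium and resting cells contribute some background. This pattern would indicate selective suppression of the nitric oxide pathway.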